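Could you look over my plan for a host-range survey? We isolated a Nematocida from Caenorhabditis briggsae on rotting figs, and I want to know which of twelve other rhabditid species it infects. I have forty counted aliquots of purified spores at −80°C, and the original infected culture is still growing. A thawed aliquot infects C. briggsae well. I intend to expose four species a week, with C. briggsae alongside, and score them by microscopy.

Run the survey on spores purified that day from your live culture. Storage at −80°C can erase infectivity for a barely susceptible species while C. briggsae still becomes infected, so your control could pass beside a false negative.

1. Time larvae for purification day, using at least two strains per species.
2. Purify, filter out worms and eggs, count, and plate immediately.
3. Give all species the same standard and higher doses. Include C. briggsae and spore-free plates.
4. Purify anew for each weekly group, repeat the controls, and aim for three rounds per species.
5. Score meronts and spores after about 72 hours at 23°C, rechecking negatives at 120 hours.
6. Record spore age, storage history, and infected and total counts. Report zero among n animals as no infection detected, with a 95% upper bound near 3/n for that inoculum.

Your aliquots remain useful for routine C. briggsae infections, and any positives they give count. Evidence for the storage loss is thin, but you can check it by testing one preparation before and after storage, at identical doses, on your least susceptible host strain.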